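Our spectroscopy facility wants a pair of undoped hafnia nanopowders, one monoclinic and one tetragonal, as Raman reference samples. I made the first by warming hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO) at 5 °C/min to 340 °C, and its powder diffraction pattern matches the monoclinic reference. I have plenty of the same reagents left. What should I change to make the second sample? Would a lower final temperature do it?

A diffraction pattern records the structure the crystals adopted as they formed, and yours probably began forming on the way up, between 200 and 340 °C. Growth there seems to favor one axis, producing monoclinic rods. Lowering the endpoint still leaves you in that range, so change when the precursors go in.

In a glovebox, mix 0.64 g of HfCl4 with 0.95 g of hafnium isopropoxide isopropanol adduct and seal them in a transfer vessel. Bring 10 g of degassed TOPO to 340 °C under argon. Then add all the powder at once against an argon counterflow, stirring hard. Work behind a shield in the hood, because flammable, corrosive vapors can erupt. Try a two-hour hold, cool to about 80 °C, and wash with acetone.

Expect rounded tetragonal particles roughly 4 nm long. Addition at 390 °C keeps that phase and makes them a little smaller. Verify the powder by diffraction, and note on its label that tetragonal and cubic hafnia are hard to distinguish at this size.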